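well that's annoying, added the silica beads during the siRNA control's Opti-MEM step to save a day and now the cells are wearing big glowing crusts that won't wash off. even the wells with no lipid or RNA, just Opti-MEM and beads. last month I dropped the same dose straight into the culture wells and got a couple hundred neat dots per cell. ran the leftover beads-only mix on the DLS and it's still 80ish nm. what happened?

Most likely it's the missing serum. Assuming last month's wells held complete medium, the beads picked up a protein corona that probably made them much less sticky. Opti-MEM has very little protein, so nearly bare silica binds strongly to membranes and piles up there. Your beads-only wells show that lipid and RNA aren't needed. The DLS argues against clumping in the tube, provided 80 nm is their usual size, but it can't see clumps that form on cells.

The less likely possibility is that they aggregated in the medium once in the wells, at 37 °C with cell debris around. Beads between the cells wouldn't prove that, since without serum silica also sticks to glass despite washing.

For the next run:

1. Transfect as usual, then return to complete medium after 4 to 6 h.
2. Add the beads when knockdown is established, usually at 48 to 72 h. Dosing during transfection measures uptake before the protein has gone, and controls need the same timing.
3. Disperse the stock as usual, dilute it into warm medium with 10% FBS, and leave it for 30 to 60 minutes before dosing. Match last month's concentration, volume and exposure time.
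4. To confirm the cause, dose spare untransfected wells in Opti-MEM, Opti-MEM plus 10% FBS, and complete medium. Crusts only without serum would settle it. Include a cell-free Opti-MEM well to reveal any settling aggregates.

If exposure has to be serum-free, precoat the beads in serum for an hour, pellet and resuspend them, then recheck DLS, since spinning can clump them. Precoating may not be enough, so image a pilot well of cells too. If it still crusts, you may be limited to qualitative imaging. If crusts persist even in complete medium, check the dilution and try a fresh aliquot or a lower dose.

I wouldn't quantify this batch. Surface signal will swamp the internal dots, turning the laser down will hide single beads, and segmentation can't split the crusts. Harsher washing will mostly remove cells, and bare silica can damage membranes at high doses, which also compromises these wells as siRNA controls. You can still save your day by reverse transfecting, seeding the cells directly onto the complexes.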